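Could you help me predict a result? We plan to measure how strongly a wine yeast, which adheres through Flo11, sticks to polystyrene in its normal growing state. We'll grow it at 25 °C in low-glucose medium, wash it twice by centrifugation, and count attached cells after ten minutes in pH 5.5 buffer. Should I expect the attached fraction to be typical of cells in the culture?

I'd look first at what happens between growth and counting, because your cells are packed together and pulled apart while alive. Cells respond quickly to physical treatment, so an assay can end up describing a state created minutes earlier. For instance, detaching mammalian cells with trypsin sends a sensor for the signalling protein TC10 from nearly full activity to baseline before anyone reads it.

Your washes could be a comparable trigger, with Flo11 responding. The mammalian example can't tell us the direction, but another yeast adhesin makes me suspect a high reading, which would make your strain seem naturally stickier than it is.

Yeast displaying that adhesin, Als5p, can show about 1.7-fold greater initial adhesion after only one pelleting and gentle resuspension, without vortexing. Force probably clusters the protein. Don't borrow that factor for Flo11, which needs its own comparison. Grow your strain in medium containing 50 mM MES at pH 5.5 and assay it straight from the flask. Alongside, put cells through both washes using the culture's own medium, with triplicates from at least two cultures. Report the unspun value, and retain washing only if the two agree within the precision you need.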